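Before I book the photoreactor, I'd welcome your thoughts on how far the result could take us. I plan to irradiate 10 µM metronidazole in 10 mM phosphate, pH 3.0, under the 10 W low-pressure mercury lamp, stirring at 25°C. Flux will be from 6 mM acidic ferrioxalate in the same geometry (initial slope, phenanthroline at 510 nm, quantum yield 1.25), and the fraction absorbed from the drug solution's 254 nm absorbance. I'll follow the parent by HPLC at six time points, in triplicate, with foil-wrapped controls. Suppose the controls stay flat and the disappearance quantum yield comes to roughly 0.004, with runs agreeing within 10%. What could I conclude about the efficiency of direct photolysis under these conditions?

Ferrioxalate at 6 mM absorbs essentially all the 254 nm light entering it, so the initial rate of Fe(II) formation gives the photons delivered to your vessel. Matching the geometry and applying the drug's absorbed fraction then gives photons absorbed by metronidazole. Any calibration error passes proportionally into the quantum yield, and agreeing triplicates wouldn't reveal it.

So how far off could it be? If the actinometer's true yield were nearer 1.4 than 1.25, your 0.004 would become about 0.0045. Ferrioxalate also sees the lamp's longer-wavelength lines, but those are a minor part of a low-pressure lamp's output. Together these might shift the value by roughly 10 to 25%. You would need to overestimate the flux 25-fold for the true yield to reach even 0.1, so calibration won't change the interpretation.

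The flat foil controls tell us the loss requires light, and a dilute solution in phosphate offers little to act as a sensitiser. I'd conclude that direct photolysis is real but inefficient: about four molecules disappear per thousand photons absorbed, or one per 250, with almost every excitation ending in unchanged drug.

Report it as a parent-disappearance quantum yield of about 0.004 at 254 nm, pH 3.0 and 25°C, stating the actinometer yield you used. That gives you a sound baseline for predicting direct loss at a known flux in this medium. Go ahead and book the reactor.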